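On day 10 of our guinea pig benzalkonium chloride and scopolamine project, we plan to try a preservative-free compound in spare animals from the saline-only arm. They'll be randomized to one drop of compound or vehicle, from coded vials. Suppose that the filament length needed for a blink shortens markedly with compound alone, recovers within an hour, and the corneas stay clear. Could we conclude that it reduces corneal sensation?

Observer expectation is the obvious worry, but your coded vials deal with that.

The date also catches the eye, because an evolving injury can itself suppress a response. Guinea pigs given both inducing agents are almost numb around day 10, probably through acute damage, and then become hypersensitive by day 21 as dosing continues. That is why analgesic testing in those animals waits three weeks.

This course requires the injurious exposure, though, and your animals will have had only saline. They have no induced injury to pass through, so day 10 is like any other day for them.

Yes, you could conclude that the compound reversibly reduces touch sensitivity in normal corneas. Run it on the planned day, and compare the change from pre-drop readings between the compound and vehicle groups.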